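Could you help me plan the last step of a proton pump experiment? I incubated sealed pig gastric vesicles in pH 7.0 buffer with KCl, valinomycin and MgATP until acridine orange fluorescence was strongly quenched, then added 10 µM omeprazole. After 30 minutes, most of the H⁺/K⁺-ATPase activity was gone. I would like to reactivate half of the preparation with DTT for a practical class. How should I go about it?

Go ahead with ordinary reduction. Omeprazole can form DTT-resistant cysteine adducts when it reacts at neutral pH without acid activation. Your quenched acridine orange, however, shows that the vesicle interiors were already acidic. The drug was activated there, so expect the usual disulfides with the pump.

Pellet the vesicles to remove free drug and ATP, resuspend them, and incubate half with fresh DTT, starting with 5 mM for 15 minutes. Assay both halves against drug-free vesicles handled identically, and read the regained activity as disulfide cleavage.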